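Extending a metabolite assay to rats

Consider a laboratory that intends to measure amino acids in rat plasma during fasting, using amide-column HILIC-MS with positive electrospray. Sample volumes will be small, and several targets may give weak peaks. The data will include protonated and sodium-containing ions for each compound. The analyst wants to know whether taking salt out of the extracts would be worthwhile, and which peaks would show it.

Shrinking adducts seem the natural test, but they can mislead. In human plasma on amide columns, cation-exchange cleanup lowers the sodium cluster more than tenfold while raising [M+2Na−H]⁺ for most amino acids eluting after sodium. That rise is not established in rats.

Prepare pooled rat plasma in triplicate with and without cation-exchange cleanup. Compare the sodium formate band at m/z 226.95, then each target's absolute [M+H]⁺ and [M+2Na−H]⁺ areas separately. If the band shrinks and the targets improve, adopt the cleanup, even with larger adducts. Otherwise, stay with precipitation alone.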